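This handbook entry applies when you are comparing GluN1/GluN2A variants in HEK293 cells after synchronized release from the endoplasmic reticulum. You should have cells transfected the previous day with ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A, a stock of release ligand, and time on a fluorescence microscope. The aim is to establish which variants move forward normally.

1. Measure surface receptors 60 minutes after adding 1 µM ligand. This subtype arrives without detectable Golgi buildup, so GM130 colocalization can make normal and retained receptors indistinguishable.
2. Label fixed, unpermeabilized cells with anti-mNeonGreen, so that internal receptors stay unstained.
3. Divide background-subtracted staining by native fluorescence to correct for expression, and scale to released wild type.
4. Include ligand-free cells to reveal leakage.
5. Check wild type by both readouts, because experience elsewhere is mixed. GluN1/GluN3A, which does gather in the Golgi by 30 minutes, provides the positive control.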